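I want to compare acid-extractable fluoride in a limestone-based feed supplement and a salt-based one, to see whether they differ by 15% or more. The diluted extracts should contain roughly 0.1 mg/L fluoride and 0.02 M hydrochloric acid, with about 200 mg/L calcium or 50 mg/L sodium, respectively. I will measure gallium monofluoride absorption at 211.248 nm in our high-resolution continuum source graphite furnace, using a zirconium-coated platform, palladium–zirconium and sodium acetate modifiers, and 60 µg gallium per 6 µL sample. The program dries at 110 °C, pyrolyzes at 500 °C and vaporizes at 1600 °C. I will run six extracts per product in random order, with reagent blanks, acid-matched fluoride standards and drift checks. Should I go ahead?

Each 6 µL injection contains about 0.6 ng of fluoride, or 0.03 nmol, comfortably above the picogram detection limits of this technique. With precision near 5%, six extracts per product would give a standard error of about 3% on the difference, so a 15% gap should be visible.

The acid supplies 120 nmol of chloride, which can tie up gallium, but you add about 860 nmol of gallium, leaving a large excess. Acid can also drive off hydrogen fluoride during drying, but the acetate modifier counters that and your standards share the acidity. The salt extract contributes only 13 nmol of sodium, which you already add as a modifier. None of these is likely to separate the products artificially.

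Calcium is different because only one product brings it. At 30 nmol, it outnumbers fluoride about a thousandfold. Gallium is nearly thirty times more abundant still, but that does not guarantee it wins. As the droplet dries, calcium can trap fluoride as very stable calcium fluoride, which survives 500 °C and may release fluorine only after much of the gallium has vaporized. In the gas phase, calcium monofluoride also has a bond nearly as strong as gallium monofluoride's. Both routes could lower your signal, and blanks, drift checks and calcium-free standards would reveal neither. Even 10% suppression could turn a true 6% shortfall in the limestone product into an apparent 15% one, and replication would not remove it.

Do not go ahead with acid-matched calibration alone. I think a calcium bias large enough to matter is a serious risk, though I cannot predict its size. Keep the furnace program, but quantify both products by standard additions, spiking the extracts before drying with roughly 0.05, 0.1 and 0.2 mg/L of extra fluoride within the linear range. Apply your 15% criterion to those blank-corrected results.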